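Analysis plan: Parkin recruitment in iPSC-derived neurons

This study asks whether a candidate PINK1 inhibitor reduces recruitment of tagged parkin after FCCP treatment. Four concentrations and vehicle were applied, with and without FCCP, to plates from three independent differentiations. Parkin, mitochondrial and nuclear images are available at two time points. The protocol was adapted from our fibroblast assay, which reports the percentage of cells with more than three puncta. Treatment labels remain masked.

Applying the fibroblast score unchecked could classify responding neurons as negative if they form only one or two large puncta. Mean counts could also mislead, rising with FCCP yet staying level when partial inhibition reduces punctum size and brightness.

We will therefore unmask only the controls, examine their morphology and verify that segmentation preserves large clusters. If few, large puncta predominate, the primary outcomes will be total punctum area per cell and relative intensity (mean punctum fluorescence divided by mean fluorescence of that cell's remaining cytoplasm). If puncta are numerous and distinct, counts will be retained. Neurons without puncta will contribute zero area and no ratio, and their proportion will be reported.

Because prior evidence is slight, a submaximal FCCP control will be added to test for an intermediate response. All outcomes will be presented by dose, stimulus and time, with differentiation as the replicate. Concurrent decreases in area and intensity will support reduced recruitment at that time, even with stable counts, subject to checks of cell survival and mitochondrial clustering.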